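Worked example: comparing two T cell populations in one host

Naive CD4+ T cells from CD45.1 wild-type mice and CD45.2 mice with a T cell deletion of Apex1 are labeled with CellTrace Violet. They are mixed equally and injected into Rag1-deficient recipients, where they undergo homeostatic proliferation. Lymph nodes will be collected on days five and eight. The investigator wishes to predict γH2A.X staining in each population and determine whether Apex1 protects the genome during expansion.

Most people begin by looking for extra γH2A.X in the knockout. Expect the wild type to be brighter instead. Normal activation raises this signal to several times the naive level, because it reflects signaling at forks and breaks. Apex1-deficient cells divide poorly, die more often and leave abasic sites unincised. Each effect may lower staining, although their shares are unknown.

1. Stain naive and activated wild-type cells to establish the healthy range.
2. Within each recipient, divide the knockout median intensity by the wild-type median. Predict a ratio below one.
3. Recalculate for cells of equal division number and DNA content. A vanishing gap points to reduced cycling, while a persistent gap suggests reduced repair signaling.
4. On day five, sort by genotype and division, and assay abasic sites with an aldehyde-reactive probe. Expect the greatest knockout excess beyond two divisions.
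5. Measure annexin V and cleaved caspase-3 that day, expecting both to rise in the knockout.

Judge genome protection from the last two steps. The staining evidence is limited and varies among laboratories, so confirm its direction in a pilot transfer.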